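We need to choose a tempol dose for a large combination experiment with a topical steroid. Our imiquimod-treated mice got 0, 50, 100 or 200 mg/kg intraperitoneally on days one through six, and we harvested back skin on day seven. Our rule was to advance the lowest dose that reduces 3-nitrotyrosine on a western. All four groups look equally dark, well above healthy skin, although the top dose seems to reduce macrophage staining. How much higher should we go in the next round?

Do not raise the dose on the strength of these blots. Your skin was taken a day after the last injection, by which time nitrotyrosine can be back at diseased levels despite having fallen shortly after dosing. Active and inactive doses would then look alike, and your rule could push you toward needless toxicity. Benefits such as reduced macrophage influx can persist through that rebound.

Repeat the existing range as follows.

1. Keep the healthy and diseased vehicle groups. Retain 200 mg/kg as your reference, since an early reduction is expected at that dose.
2. On day seven, measure skin thickness and then give one more injection of the assigned dose or vehicle. If this could affect other endpoints, reserve separate mice for blotting and collect them after their day-six dose.
3. Euthanize each mouse 30 minutes after its own injection. This is the change that matters most. Space the injections to suit your dissection speed, keep the time since cream application equal across groups, and snap-freeze the skin at once.
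4. If duration will influence your regimen, include tempol and vehicle groups harvested at 24 hours.
5. Homogenize in 2% SDS containing protease inhibitors, load about 50 µg, and divide whole-lane intensity by GAPDH.
6. Establish that diseased vehicle skin exceeds healthy skin, then compare each dose with its time-matched vehicle.
7. Advance the lowest tolerated dose that convincingly lowers the early signal and also improves pathology. An early reduction alone does not show day-long suppression.

Reprobing your old lysates for carbonyls or 4-hydroxynonenal is unlikely to settle the choice, because neither is an established reporter of tempol action in this model.

Support for the 30-minute interval is thin, and the time course may vary with dose. Before committing to the large experiment, check your chosen dose at early, intermediate and pre-dose times.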